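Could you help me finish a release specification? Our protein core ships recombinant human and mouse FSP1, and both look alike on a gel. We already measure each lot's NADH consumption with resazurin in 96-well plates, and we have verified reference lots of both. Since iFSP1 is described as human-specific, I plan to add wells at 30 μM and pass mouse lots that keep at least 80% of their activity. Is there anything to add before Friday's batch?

That rule would fail good mouse protein. Although iFSP1 is human-specific in cells, it inhibits purified mouse FSP1 in this assay, with an IC50 near 13 μM against 0.33 μM for human. At 30 μM, expect only about 30% and 1% remaining, respectively.

Those IC50s come from one laboratory, so first titrate both references from 0.01 to 100 μM, solubility permitting, under your release conditions. Test lots at the geometric mean of your IC50s, probably near 2 μM, and set nonoverlapping limits from independent reference runs.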